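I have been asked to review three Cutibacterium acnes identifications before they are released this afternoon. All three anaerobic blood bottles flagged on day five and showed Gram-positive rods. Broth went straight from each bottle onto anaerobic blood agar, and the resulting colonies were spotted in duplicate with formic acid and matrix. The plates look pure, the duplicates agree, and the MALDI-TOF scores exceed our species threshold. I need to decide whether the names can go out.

A hasty rejection based on the species name would delay three sound results. I do associate *C. acnes* with trouble in blood culture MALDI-TOF, so I should recall exactly when that happens. It arises when broth spends two minutes in Brij 97/CAPS at pH 11.7 and is then filtered. The buffer is said to break the cells open, thick wall notwithstanding, so that they are lost through the membrane. *Neisseria meningitidis* is often affected as well. Not every laboratory finds the same thing, and I would check each target in seeded bottles if we were using that preparation.

These cells, though, went from bottle to agar to target plate. They met neither detergent nor filter, so that loss cannot have occurred. A recovery experiment would tell me nothing about these results.

I will do the ordinary review, confirming that calibration and run controls passed and that the spot positions match the accession numbers. The Gram stains already fit. Then I will release all three as *C. acnes*, with our usual comment about possible skin contamination.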